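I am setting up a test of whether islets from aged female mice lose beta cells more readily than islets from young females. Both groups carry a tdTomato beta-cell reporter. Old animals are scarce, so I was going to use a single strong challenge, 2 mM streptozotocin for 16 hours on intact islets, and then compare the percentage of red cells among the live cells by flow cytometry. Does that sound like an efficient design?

First find a dose at which non-beta cells demonstrably survive. Your challenge will probably wipe out both age groups and conceal any difference. Entry through GLUT2 offers little margin: expect preferential beta-cell killing around 1 mM, and near-complete killing of all types by 1.5 mM. That expectation comes from sparse work on male C57BL/6 islets, so check both your groups. Cytokines are no safer, as they kill both populations.

Rest the islets for one to two days, then expose 70–100 per condition to vehicle or freshly prepared drug at 0.5, 1.0 and 1.5 mM for 16 hours. Inspect them for breakup, disperse with trypsin, and include the spent medium. Add a bright viability dye, plus beads to check recovery.

Change your denominator too, because percentages among survivors conceal shared losses. Express live red and live non-red cells as percentages of all cells, counting the dead but excluding debris. Divide each by its age-matched vehicle value. Compare beta-cell survival where non-beta survival is close to one at both ages, reducing the dose if necessary.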